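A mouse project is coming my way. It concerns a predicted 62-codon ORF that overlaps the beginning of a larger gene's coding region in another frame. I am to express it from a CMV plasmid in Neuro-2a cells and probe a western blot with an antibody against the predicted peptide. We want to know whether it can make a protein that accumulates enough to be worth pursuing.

The costly mistake would be dropping this candidate over a blank lane caused by my construct. Cloning just the ORF and its Kozak context looks clean, since it discards upstream AUGs. Yet human SEP53BP1, cloned that way in pcDNA3 and transiently transfected into HEK293T, produces lots of message and no visible protein. Its own leader restores a band, and does better still with the upstream AUGs removed.

That doesn't establish the same behavior for a mouse ORF in Neuro-2a. It does give me a sensible first design, provided I build in the comparison.

First, I'll identify the transcript carrying my ORF and take everything from its 5′ end to the small ORF's start. I want all of it, and the real sequence, because for SEP53BP1 truncation costs yield and unrelated filler achieves nothing.

Second, I'll change each AUG in that stretch to GCG, including the larger gene's start if it lies there. The small ORF keeps its AUG.

Third, I'll make the minimal version too, with an identical 3′ end, so that downstream differences can't confuse the comparison.

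Fourth, I'll transfect both plasmids and empty vector into Neuro-2a by the method we'll use later, then measure protein and mRNA. A cell-free shortcut won't do, as the SEP53BP1 leader's advantage turns into a disadvantage in HEK293T extract.

Fifth, I'll verify any band by knocking out the small ORF's start codon and looking for its loss.

If the minimal version expresses well, I can keep it. If it gives only RNA, I won't call the peptide unstable or untranslated on that basis. The full native leader with its AUGs mutated goes into the first synthesis order.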